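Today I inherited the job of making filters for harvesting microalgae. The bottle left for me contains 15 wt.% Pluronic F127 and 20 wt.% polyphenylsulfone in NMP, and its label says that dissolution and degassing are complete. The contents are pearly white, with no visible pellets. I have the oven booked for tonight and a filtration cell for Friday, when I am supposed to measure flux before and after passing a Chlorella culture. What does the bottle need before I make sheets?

It needs the freezer. At these proportions, two phases persist from 20 °C to around 200 °C, so a night in the oven would leave it white. I will keep it capped at roughly −16 °C, then let it stand until it reaches room temperature and no higher. The required time is uncertain, so I will begin with one night and extend that if haze remains. Once it is clear and smooth, I must cast promptly on unheated glass, because it is only metastable and I am relying on how slowly the phases reappear.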